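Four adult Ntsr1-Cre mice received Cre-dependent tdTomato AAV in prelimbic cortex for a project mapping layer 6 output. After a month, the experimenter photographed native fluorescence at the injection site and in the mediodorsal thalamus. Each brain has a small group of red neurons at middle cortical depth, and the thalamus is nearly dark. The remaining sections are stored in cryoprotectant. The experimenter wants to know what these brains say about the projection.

**1. How do images like these arise?**

The virus fills infected cells that express Cre, and their identity can change between cortical areas. Ntsr1-Cre marks layer 6 corticothalamic cells in motor cortex, but prefrontal results are mixed across labs. GN220 can label relatively few layer 5a cells that densely innervate the nucleus accumbens, with none in layer 6. A line listed as GN209 can label mainly layer 6 corticothalamic cells plus scattered layer 5 cells. Whether founder line causes the difference is untested, so check your own animals. Photographing only the thalamus could miss a strong projection.

**2. What should the experimenter do next?**

Confirm the founder line and immunostain tdTomato, since native fluorescence misses thin axons and some cell bodies. Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Layer 5a is the gap between the calbindin and Ctip2 bands, and a parvalbumin-poor layer 2/3 identifies prelimbic cortex. Count labeled cells by layer.

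Survey the brain every 300 micrometers, above all the accumbens and thalamus. Outline accumbens with calbindin and the ventral tegmental area (VTA) with tyrosine hydroxylase. Divide axon length by imaged volume, and compare targets as ratios within each mouse.

Inject the same virus into motor cortex of separate mice from this line, where conventional labeling argues against faulty reagents. Finally, trace retrogradely from the targets, because layer markers alone cannot establish where cells project. Expect accumbens-projecting cells mostly in layers 2/3 and 5a, and VTA-projecting cells in 5b and 6.

**3. What would layer 5a cells with dense accumbens axons mean?**

They would show that the injection worked and that accumbens is a strong target, though not necessarily the strongest. Interpret the dark thalamus alongside the cell counts, because sparse labeling alone can leave it without visible axons.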